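The sensor HyPerRed is meant to report hydrogen peroxide by growing brighter. When continuous blue light is used to generate peroxide in yeast, however, it also bleaches the sensor, even though the sensor glows red. Stronger illumination gives more peroxide and a lower trace. An experimental variable can act on the indicator as well as on the sample, so we look for that when reviewing bookings like this one.

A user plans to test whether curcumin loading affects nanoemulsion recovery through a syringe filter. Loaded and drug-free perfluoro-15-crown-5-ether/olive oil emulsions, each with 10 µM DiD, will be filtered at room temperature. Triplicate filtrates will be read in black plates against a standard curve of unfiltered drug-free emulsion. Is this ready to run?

The variable being tested sits in the same tiny compartment as the indicator, and any direct effect on brightness will be recorded as a change in amount. Curcumin takes the place of the blue light, DiD that of the sensor, and recovery that of peroxide. If loaded droplets shine less, the filter will be blamed for retaining material that went straight through.

Expect that error here. Curcumin absorbs near 425 nm, far from DiD, but still lowers its fluorescence in this formulation. The mechanism is unknown and need not be bleaching. There is also an easy alternative, since on limited evidence DiR, only two carbons longer, is essentially unaffected.

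Before booking, please make DiR emulsions with and without curcumin, keeping oil, cosolvent and processing identical. Resuspend and read them at 750/780 nm, neat and in twofold water dilutions to 1:16, without changing gain. Share a standard curve only if their blank-corrected signals agree as closely as independent batches do. Otherwise, give each formulation its own.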